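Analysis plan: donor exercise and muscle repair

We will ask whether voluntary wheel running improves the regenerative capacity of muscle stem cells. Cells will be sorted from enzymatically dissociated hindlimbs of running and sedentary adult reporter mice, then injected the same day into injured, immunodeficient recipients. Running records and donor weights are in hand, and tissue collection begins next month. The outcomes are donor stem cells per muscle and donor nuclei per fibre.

Both outcomes depend on the condition of the injected cells. Digestion activates p38 and JNK within 40 minutes, driving premature activation and death. After a standard 90-minute digest, an apparent exercise effect could partly reflect tolerance of isolation, which neither later chilling nor statistical adjustment would resolve. We will therefore inhibit both kinases throughout and limit digestion to about 40 minutes in both groups.

Full strength means 10 µM SB202190 plus 2.5 µM SP600125, added that day from DMSO stocks.

1. Collect muscle in HBSS containing 0.2% BSA, antibiotics and one-tenth-strength inhibitors.
2. Mince in 2 mg/mL collagenase A, 3 mg/mL dispase II, 10 µg/mL DNase I, 0.4 mM CaCl₂ and 5 mM MgCl₂, with full-strength inhibitors.
3. Incubate at 37 °C, agitating gently every 10 minutes.
4. At 20 minutes, let the pieces settle and move the upper phase into ice-cold HBSS/BSA with full-strength inhibitors. Digest the remainder in fresh solution for 20 minutes.
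5. Combine, pass through a 40 µm filter and centrifuge for 10 minutes at 300 × g.
6. Lyse red cells for 10 minutes with full-strength inhibitors, and wash at one-tenth strength.
7. Stain on ice for 45 minutes. Sort live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells, maintaining full strength in staining, sorting and collection buffers.

A pilot will check performance against DMSO alone. We expect weaker phospho-HSP27 and phospho-c-JUN after digestion, more Pax7 and Calcr transcripts, and less Myod1 and Cdkn1a. Viability, yield per gram and CD34 brightness should improve, with roughly double the number of cells having divided by 48 hours. Fos induction and an early PAX7 protein drop occur regardless and will not justify exclusion. If release is poor, a time course will identify the shortest adequate digestion.

We will then inject equal numbers of live cells and compare groups with the donor as the experimental unit. Evidence for the inhibitors' engraftment benefit is limited, so the pilot will include grafts of both preparations.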